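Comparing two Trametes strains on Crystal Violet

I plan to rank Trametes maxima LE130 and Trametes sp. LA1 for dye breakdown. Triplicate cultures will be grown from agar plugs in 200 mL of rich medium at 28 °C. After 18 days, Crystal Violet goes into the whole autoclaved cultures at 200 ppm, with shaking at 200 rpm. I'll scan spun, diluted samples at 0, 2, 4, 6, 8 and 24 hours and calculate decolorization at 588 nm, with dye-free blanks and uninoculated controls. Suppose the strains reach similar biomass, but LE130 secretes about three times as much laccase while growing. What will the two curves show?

Absorbance at 588 nm in a spun sample measures the dye left in solution, so it falls whether Crystal Violet is broken down or simply pelleted with the mycelium. Breakdown by Trametes depends on active enzymes such as laccase, and autoclaving the grown cultures denatures these and kills the fungus. Dead mycelium still binds this cationic dye well, because its walls carry negatively charged groups.

Both curves will therefore show adsorption, probably as a quick loss of colour over the first few hours that levels off, leaving violet pellets. With similar biomass, they should be broadly alike. LE130's threefold laccase advantage will be gone, and any gap would reflect binding capacity or pellet structure. Your blanks and uninoculated controls cannot correct for this, since neither combines dye with mycelium.

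To rank breakdown, add the dye to live cultures and keep matched autoclaved ones as adsorption controls, extracting the pellets with ethanol to account for bound dye. Alternatively, compare unheated, cell-free supernatants against boiled ones to test the secreted enzymes alone.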